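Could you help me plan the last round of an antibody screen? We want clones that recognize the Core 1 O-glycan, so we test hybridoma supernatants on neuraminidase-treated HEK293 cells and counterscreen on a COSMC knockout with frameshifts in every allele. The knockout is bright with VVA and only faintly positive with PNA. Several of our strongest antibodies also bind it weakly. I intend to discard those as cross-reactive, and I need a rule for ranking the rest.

Keep those hybridomas for now, because your counterscreen cells may still display the antigen. Human cells have a COSMC homolog, COSMC2, that was presumed to be a pseudogene but appears to chaperone the synthase C1GALT1 inefficiently. A complete COSMC knockout can therefore retain some Core 1, and your rule could eliminate your most sensitive antibodies.

1. Obtain or make a verified C1GALT1 knockout in the same HEK293 background. This is the most important change, since no chaperone can rescue an absent enzyme.
2. Treat the parent and both knockouts with neuraminidase to uncover sialylated Core 1. Stain with PNA and VVA, including no-lectin and sugar-competition tubes. VVA cannot prove complete truncation, and competition shows only that binding involves carbohydrate.
3. Run flow cytometry at shared settings that resolve dim cells. With the C1GALT1 knockout as background, calculate (COSMC knockout − background) / (parent − background). This gives relative PNA binding, not the proportion of glycans extended.
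4. Examine the histogram. A small, fully bright subset suggests contaminating parental cells. A weak shift throughout, beyond the synthase knockout, probably reflects Core 1.
5. If you need the cause, disrupt COSMC2 in your COSMC knockout with guides and genotyping primers that tell the genes apart. Loss of the shift implicates COSMC2, and expressing it again should bring some staining back. The backup role rests on lectin staining in few cell lines, so it needs checking in yours.
6. Repeat the counterscreen on the C1GALT1 knockout, and rank antibodies by how well they distinguish it from the parent.

An antibody that binds the COSMC knockout weakly but leaves the synthase knockout unstained remains a good candidate. One that also binds the synthase knockout above your isotype control is recognizing something besides Core 1.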